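Whatever lies between a reagent and its target can make that target seem scarce or insensitive. Bacteria with weakened outer membranes, grown in stirred reactors, can release plenty of a peptide that acid extraction and chromatography barely detect. It is probably wrapped in membrane vesicles, although free peptide added as a control assays perfectly.

Likewise, an effective antibiotic can fail against bacteria inside tubing implanted under rodent skin, probably because tissue plugs the bore. Splitting the tubing lengthwise exposes them. In both cases, a sheltered target yields a misleading negative.

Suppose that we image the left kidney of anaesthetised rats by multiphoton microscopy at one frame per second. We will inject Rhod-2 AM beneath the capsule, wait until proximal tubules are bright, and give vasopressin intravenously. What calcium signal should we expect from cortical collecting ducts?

The dye is deposited in one place and needed in another. Intervening material can admit a reagent to some targets while excluding others, so the easy ones are poor witnesses. Here the ducts resemble the sheltered bacteria, and the proximal tubules resemble the reassuring free peptide. Suspect flat traces, whatever vasopressin does.

In mice, this route leaves collecting ducts almost unlabelled, even with dye export inhibited, probably through poor access. Rats need checking. A living duct cannot be split like tubing, so infuse about 10 µM dye by micropuncture into a distal tubule or adjacent interstitium, and wait 30 minutes. Compare duct cytoplasm between routes, which should reveal any access problem. Then record equal baseline and treatment periods, with vehicle controls, because loaded mouse ducts with flowing fluid can peak spontaneously at about three times baseline.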